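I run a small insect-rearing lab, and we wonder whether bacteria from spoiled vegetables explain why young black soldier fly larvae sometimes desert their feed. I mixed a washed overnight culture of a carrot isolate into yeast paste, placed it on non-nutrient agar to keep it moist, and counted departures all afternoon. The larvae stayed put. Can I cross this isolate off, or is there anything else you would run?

Departures occur only if bacteria make something larvae dislike, and that can depend on the plate. Stationary-phase Erwinia Ecc15 in yeast repels Drosophila on nutrient agar but not plain agar, apparently because yeast alone cannot restart its metabolism.

Your organisms may differ, so check directly. Rest patches for 30 minutes on LB and plain agar, add larvae, and count through 2.5 hours and beyond. Include clean yeast on both, plus Drosophila with Ecc15 on LB as a positive control. Any negative result applies only to those conditions.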